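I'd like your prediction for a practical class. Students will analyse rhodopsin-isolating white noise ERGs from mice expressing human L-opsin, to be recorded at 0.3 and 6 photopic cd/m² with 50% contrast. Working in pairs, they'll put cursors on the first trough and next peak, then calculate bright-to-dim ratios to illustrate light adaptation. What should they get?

A ratio assumes that its top and bottom measure the same thing. If the change in conditions reshapes the signal, identical cursor instructions land on unrelated features, though the arithmetic looks fine.

Your students should find the rod trough near 32 ms in dim light. In bright light they may find a sizeable one near 40 ms, and conclude that adaptation slows rods. At around 2.5 to 10 cd/m², this strain's response can resemble a flipped cone response and nearly equal it in size, for reasons still unsettled.

Other labs have had varying results, so check your own recordings, and collect L-opsin responses at both levels. Have students judge polarity before placing cursors. If the bright trace rises near 15 ms and matches the negated L-opsin trace, they should describe it separately and calculate no ratio. Use 0.16 and 0.6 cd/m² for the rod comparison.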